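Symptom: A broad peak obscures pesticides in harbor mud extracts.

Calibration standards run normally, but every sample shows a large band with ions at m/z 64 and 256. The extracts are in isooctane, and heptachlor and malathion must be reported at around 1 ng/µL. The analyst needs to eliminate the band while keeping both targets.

The band is elemental sulfur, and both targets are reputed to degrade on copper, the usual remedy. That reputation belongs to fine powder. Coarse, thoroughly rinsed granules typically cost only a tenth to a fifth of these pesticides in solvent, so defaulting to tetrabutylammonium sulfite means extra labor for no overall gain in gentleness.

To fix the problem, treat high-purity 10–40 mesh copper with concentrated hydrochloric acid. Wash it three times with ultrapure water, three times with methanol and three times with dichloromethane. Spoon it into the extract, about half a teaspoon per addition, until the latest portion keeps its color. Leave the vial refrigerated overnight, adding more if discoloration resumes. Reinject to verify that the band has vanished, and include a treated blank.

Performance in mud extracts is not established, so spike three and compare treated with untreated portions. Normalize to an internal standard added afterward, subtract native levels, and express treated as a percentage of untreated. If recovery falls well below 80%, look for fine particles, leftover acid or excess copper before changing cleanups.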